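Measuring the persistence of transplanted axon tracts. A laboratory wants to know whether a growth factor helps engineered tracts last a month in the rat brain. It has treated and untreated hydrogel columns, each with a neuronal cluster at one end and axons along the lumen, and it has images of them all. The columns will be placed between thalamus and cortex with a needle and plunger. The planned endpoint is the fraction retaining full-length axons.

Persistence can be measured only for tracts that arrive whole. An open needle can admit brain tissue as it advances, squeezing cells and axons toward the plunger before release. A month later, this injury could be mistaken for degeneration and obscure any treatment benefit.

Both groups therefore need a breakaway sheath. Close snug polymer tubing with a bag sealer, trim the seal to 0.5 mm, and make three cuts through it parallel to the tubing. Confirm in a gel phantom that it stays shut until pulled. Fit a sterile sheath over the loaded needle, open the dura, and advance to the target. Secure the needle, pull the sheath up until it tears, and retract both while a separate arm holds the plunger.

Because the technique rests on sparse rat observations, establish a baseline in a few animals euthanised immediately. Immunolabel 2 mm slabs for about a week per antibody step, clear them, and compare confocal images with the originals. Require distinct cell body and axon zones and full-length axons, since an intact shell proves little. Even with good delivery, allow for roughly half the grafts lacking full-length axons at one month.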